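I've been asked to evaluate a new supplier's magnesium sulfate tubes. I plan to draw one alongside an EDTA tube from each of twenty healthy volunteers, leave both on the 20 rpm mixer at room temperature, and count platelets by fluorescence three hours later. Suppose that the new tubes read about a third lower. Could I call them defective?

I'd be comparing two preparations only after both had had hours to change. Anything still active can use that time to leave the form I detect, and the two needn't do so equally. It reminds me of the enzyme ACE2, which is made normally in culture but loses its purification tag before harvest, probably by cutting it off itself. Production gets blamed for a later loss.

My detectable form is the single platelet, and clumping removes it from the count. If that happens in just one tube type, I could reject a sound product because of my own handling.

And those are the known facts for these anticoagulants. Three hours of gentle rotation costs magnesium sulfate about a third of its count, although it's stable upright, while EDTA barely shifts. Citrate wouldn't be a fair referee either, since rotation roughly doubles its loss to 30%. So I couldn't call the tubes defective, and volunteers who read mildly low would probably be normal.

I'll count both types fresh, then keep the new tubes upright and still, inverting them just before a three-hour recount. I'll run duplicates and calculate each tube's percentage change from its own baseline. Sound tubes should change very little.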